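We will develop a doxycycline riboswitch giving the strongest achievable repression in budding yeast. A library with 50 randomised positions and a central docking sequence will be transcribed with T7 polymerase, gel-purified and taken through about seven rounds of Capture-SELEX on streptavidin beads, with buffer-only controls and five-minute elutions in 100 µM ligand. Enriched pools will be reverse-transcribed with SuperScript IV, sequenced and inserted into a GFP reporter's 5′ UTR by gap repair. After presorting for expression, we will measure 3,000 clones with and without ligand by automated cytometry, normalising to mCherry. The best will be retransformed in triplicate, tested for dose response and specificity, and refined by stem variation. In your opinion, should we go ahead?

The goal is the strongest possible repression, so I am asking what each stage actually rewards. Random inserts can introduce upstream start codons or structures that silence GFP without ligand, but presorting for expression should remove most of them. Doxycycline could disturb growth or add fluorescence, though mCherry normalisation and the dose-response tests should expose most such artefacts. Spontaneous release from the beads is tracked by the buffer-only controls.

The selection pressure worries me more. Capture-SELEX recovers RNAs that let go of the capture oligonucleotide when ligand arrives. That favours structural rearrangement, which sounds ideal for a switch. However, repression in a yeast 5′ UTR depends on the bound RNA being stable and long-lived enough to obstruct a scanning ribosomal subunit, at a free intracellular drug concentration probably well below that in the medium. A stable, largely prefolded aptamer could do this very well, but would it ever get onto the beads? If its docking sequence is paired within its own fold, it will hybridise poorly and wash away before doxycycline arrives. Seven rounds would compound that loss, however well it regulates. Changing the elution or screening more clones would not bring it back.

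The best switch may not be of this kind, but our goal justifies covering the risk. I would run about ten parallel rounds on immobilised doxycycline, which requires no docking, and keep those pools separate. That arm rewards only binding, so its pools may look inactive overall. I would still devote much of the 3,000-clone screen to its late rounds, seeking rare strong repressors to compare with the capture hits.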